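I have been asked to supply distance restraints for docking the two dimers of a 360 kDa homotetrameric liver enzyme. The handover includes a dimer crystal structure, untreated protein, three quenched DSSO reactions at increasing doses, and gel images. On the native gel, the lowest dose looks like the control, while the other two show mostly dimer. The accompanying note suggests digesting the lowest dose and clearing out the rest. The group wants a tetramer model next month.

My restraints have to come from tetramers, so I first need to know which tubes contain them. The gel cannot settle that. DSSO-treated complexes can hold together in buffer and then separate during electrophoresis. Following the note might leave me with only the least informative reaction. I don't know how widespread this behavior is, since the evidence is slim, and these dimers could be real.

I'll put all three reactions and the untreated enzyme over one size-exclusion column, at similar concentrations in physiological buffer. It must distinguish 180, 360 and 720 kDa. Shape shifts elution, so the control defines where tetramer belongs. Should even the control fall apart, I'll try sedimentation at the working concentration.

Any reaction that elutes like the control gets its peak collected for digestion, even if that peak gives dimers on another native gel. From mixed profiles I'll take only cleanly resolved tetramer. A tube goes in the bin only if I can't recover enough.

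Next come SDS gels, with and without reductant and alongside untreated enzyme, so that I don't mistake disulfides for cross-links. Plenty of monomer and a faint tetramer won't worry me. The contact between dimers might be small or have no lysines, and more DSSO won't create sites.

Because the chains are identical, I'll digest monomer and oligomer bands separately. Whatever appears in reduced monomer is intrasubunit. Before labeling anything intersubunit, I'll verify from extracted ion intensities that it is absent from the monomer, as the search can easily miss it.

Then I'll measure the links on the crystal structure, expecting most within roughly 26 Å between alpha carbons. Intersubunit links that the dimer cannot explain are docking candidates, though flexibility, model error or another conformation could also produce them. Normal elution won't exclude a shape change. If few links join the dimers, I'll report a poorly constrained model without ruling out unlinked surfaces.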